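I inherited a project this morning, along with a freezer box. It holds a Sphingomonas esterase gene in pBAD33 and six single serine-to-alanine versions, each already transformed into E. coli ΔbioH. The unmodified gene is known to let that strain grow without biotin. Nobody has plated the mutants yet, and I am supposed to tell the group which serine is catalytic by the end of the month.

Most people would start by putting all six on arabinose and looking for the blank sector. But what would growth tell me? A cell gets by on a few hundred biotin molecules, and 0.02% arabinose lifts expression around fiftyfold over the glycerol baseline. With that much protein, even the nucleophile mutant might grow, and I would cross off the very residue I want. My deciding plate should have no inducer.

First, I'll make M9 agar with 0.2% glycerol, 0.05% vitamin-free Casamino acids and chloramphenicol. Glycerol allows the basal expression I am relying on.

Next, I'll split it three ways. One batch gets 0.1 U/mL avidin to mop up contaminating biotin. Another gets the same avidin plus 0.02% arabinose, to expose leftover activity. The last gets biotin and no avidin, to show the strains are alive. All six mutants, the wild type and empty pBAD33 go on each.

I'll read the controls before anything else. Without arabinose, I need good wild-type growth and none from the vector. If the wild type struggles, I'll step arabinose up from zero and stop at the first adequate dose. If every mutant grows uninduced, I'll lower expression with glucose or a lower-copy vector and recheck the wild type before excluding anything.

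Then I can score. Normal uninduced growth means that serine is probably not catalytic. Growth only with arabinose marks a strong candidate, entirely compatible with losing the nucleophile. Failure on both biotin-free plates also marks a candidate. Evidence for rescue of nucleophile mutants is thin and the chemistry is unexplained, so my paired plates will have to show whether it happens here.

Finally, an unstable protein could give either pattern. I'll purify the candidates and assay them against the wild type at 3, 10, 30 and 100 nM, since one high concentration could conceal the defect all over again.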